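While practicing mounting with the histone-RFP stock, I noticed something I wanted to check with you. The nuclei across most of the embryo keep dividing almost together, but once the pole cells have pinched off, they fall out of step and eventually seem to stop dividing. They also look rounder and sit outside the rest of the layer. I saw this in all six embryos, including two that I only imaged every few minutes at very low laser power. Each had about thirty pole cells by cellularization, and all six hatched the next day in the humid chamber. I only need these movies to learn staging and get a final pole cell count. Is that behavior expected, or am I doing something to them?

That's expected, and your embryos sound healthy. Pole cells bud at the posterior around nuclear cycles 9 to 10, and once they have their own membranes, they stop following the synchronous divisions of the syncytium. They divide up to twice more on their own schedule, then arrest in G2 until much later in embryogenesis. Being round and sitting outside the somatic layer is normal too, and about thirty is a typical count. Seeing the same thing at very low exposure, with all six hatching, gives you no reason to change your setup.

For staging, use pole bud formation as your first landmark, then follow the increase in nuclear density with each division. The easiest way to number the cycles is to count backward from cycle 14, the long interphase when the nuclei elongate and membranes grow down between them.

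Take your final count during cellularization, before gastrulation carries the pole cells dorsally and into the posterior midgut pocket. They pile on top of one another, so collect one z-stack through the whole cluster at 1 to 2 µm steps, and mark each nucleus in Fiji's Cell Counter to avoid counting it twice. A transmitted light image alongside helps you see both the cell outlines and the advancing cellularization front.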